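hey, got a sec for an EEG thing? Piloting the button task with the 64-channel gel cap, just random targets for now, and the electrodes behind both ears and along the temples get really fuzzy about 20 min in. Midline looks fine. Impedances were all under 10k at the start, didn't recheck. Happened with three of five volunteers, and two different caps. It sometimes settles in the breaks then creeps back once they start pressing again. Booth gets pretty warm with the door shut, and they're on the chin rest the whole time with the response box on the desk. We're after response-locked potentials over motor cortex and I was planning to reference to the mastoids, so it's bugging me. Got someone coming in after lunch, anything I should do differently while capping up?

My best bet is jaw and neck muscle activity from leaning into the chin rest, since it eases during breaks. Adjust the rest and chair so they aren't craning, or skip the rest. Bring the response box close, support their forearms, loosen the chin strap, and give breaks every five minutes.

Before starting, have them clench, then slacken their jaw while you watch the traces. If the fuzz later vanishes on relaxing, it's muscle. If it persists with a sharp 50/60 Hz peak, recheck impedances and re-gel. Cool the booth too, though sweat mainly causes slow drift.

Keep the mastoid electrodes on bone, above the neck muscles, and record against Cz or FCz if you can. If they stay noisy, use an average reference without the bad channels, or a Laplacian, which suits motor potentials.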